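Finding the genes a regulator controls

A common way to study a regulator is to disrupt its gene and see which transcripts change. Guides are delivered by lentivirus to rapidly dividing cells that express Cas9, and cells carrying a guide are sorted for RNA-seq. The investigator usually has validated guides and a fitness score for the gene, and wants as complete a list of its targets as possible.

Harvest early, at about day 4 after transduction for a non-essential gene and day 2 for an essential one. Although waiting seems likely to improve the knockout, a large response on days 3–5 can disappear by about day 7. Cells retaining function may overtake the rest, or null cells may compensate. Neither sorting nor a neutral fitness score makes waiting safe.

Refine that starting point as follows.

1. Run a pilot on days 2, 3, 4, 5 and 7, each with its own controls. Guides take about a day to be expressed, after which existing protein must decay.
2. At every harvest, measure frameshifts or protein loss. Also record the guide-positive fraction, divided by that in a parallel culture lacking Cas9.
3. Select the first day with a reproducible signature, before cells drop out. Later samples favour indirect effects, although early targets can also be indirect.
4. Plan for small changes. If a fraction f of cells is null and a target changes r-fold in them, the pool changes about (1 − f + fr)-fold. Use three separate guides, eight replicates of a few hundred sorted cells, and both non-targeting and safe-locus cutting controls. Accept genes at FDR below 0.1 and absolute log2 fold change above 0.2.
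5. Confirm that fold changes correlate between guides, between adjacent days and with an independent experiment.

A late sample showing little is inconclusive, however good its technical quality. Report that an earlier response may have been missed, and repeat at days 3–5. A signature that fades as frameshifts decline suggests selection, whereas fading despite continued protein loss suggests compensation.

The evidence for this window is thin and results differ among laboratories, so verify it in your own system. Stable proteins, slower division and other delivery methods will move it. Late harvests remain suitable when the adapted state is the subject of study.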